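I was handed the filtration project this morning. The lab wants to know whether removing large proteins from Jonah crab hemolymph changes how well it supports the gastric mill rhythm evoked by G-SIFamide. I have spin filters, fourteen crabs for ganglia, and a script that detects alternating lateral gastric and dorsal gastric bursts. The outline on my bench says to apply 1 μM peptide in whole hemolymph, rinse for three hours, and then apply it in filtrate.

If the filtrate gave nothing, could I credit the missing proteins? I couldn't, because peptide in whole hemolymph would already have shut down most gastric mill responsiveness, and three hours of rinsing won't bring it back. Seeing the pyloric rhythm speed up again would prove nothing, as that effect is spared. Reversing half the runs would still leave compromised responses in my averages.

So I'll randomly put seven ganglia on whole hemolymph and seven on filtrate. Each gets 15 minutes in its fluid alone, then a single 15-minute peptide exposure in that fluid.

The script needs changing too, because dorsal gastric timing wanders. I'll detect inferior cardiac bursts lasting a second or more and confirm pyloric pauses and coordinated gastric firing. After trimming the opening minute, I'll score four 200-second blocks and carry one rhythmic fraction per ganglion into an unpaired comparison.

I don't know whether peptide in filtrate also desensitizes, and the mechanism is unknown. I can check by rinsing and repeating the same treatment at the end, analyzing those repeats separately.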